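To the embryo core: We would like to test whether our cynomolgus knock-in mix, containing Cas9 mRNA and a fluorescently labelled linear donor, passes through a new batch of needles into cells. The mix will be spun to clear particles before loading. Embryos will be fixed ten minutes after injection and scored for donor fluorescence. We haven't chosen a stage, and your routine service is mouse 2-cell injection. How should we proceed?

Reply: Debris blocking the needles is the obvious concern, but your spin takes care of that. Using our routine would also mean applying one species' timetable to another, where its advantage may vanish. Indeed, cynomolgus knock-in appears best in zygotes and falls at two and four cells, for reasons still unknown. For producing edited embryos, we would inject zygotes and knock down POLQ with CasRx.

Your embryos, though, will be fixed after ten minutes, and the label shines whether or not the donor ever integrates. They may well be less capable of knock-in, but that cannot change whether the needle delivered the mix.

We can therefore use our usual 2-cell procedure. We will inject both blastomeres, fix on your schedule and report the fraction of injected cells containing label.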